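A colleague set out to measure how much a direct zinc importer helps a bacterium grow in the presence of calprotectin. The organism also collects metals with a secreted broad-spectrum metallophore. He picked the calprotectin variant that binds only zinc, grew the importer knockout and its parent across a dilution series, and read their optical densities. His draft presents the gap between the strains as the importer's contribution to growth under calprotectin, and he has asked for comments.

**Review.** This claim needs a series with wild-type protein. It is tempting to regard the variant as a conservative test, since it holds half as much zinc. However, the disabled site also held manganese and ferrous iron. Leaving those metals in solution seems to hamper the metallophore's zinc uptake, so a knockout of the direct importer can lag with the variant yet keep pace under native calprotectin.

He should repeat the dilutions with both sites intact, in medium with fixed metals and no surplus manganese, covering negligible to severe inhibition of the parent. After blank correction, he should express each strain's growth as a fraction, R, of its protein-free control. The figure to quote at each dose is 1 − R(knockout)/R(parent). If it is near zero, a metallophore mutant and a double mutant will show whether the two routes back each other up.

His existing series can stay, labeled as a separate metal environment. He should offer interference only as a likely explanation for any difference, because the mechanism is inferred and the responsible metal is unknown.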